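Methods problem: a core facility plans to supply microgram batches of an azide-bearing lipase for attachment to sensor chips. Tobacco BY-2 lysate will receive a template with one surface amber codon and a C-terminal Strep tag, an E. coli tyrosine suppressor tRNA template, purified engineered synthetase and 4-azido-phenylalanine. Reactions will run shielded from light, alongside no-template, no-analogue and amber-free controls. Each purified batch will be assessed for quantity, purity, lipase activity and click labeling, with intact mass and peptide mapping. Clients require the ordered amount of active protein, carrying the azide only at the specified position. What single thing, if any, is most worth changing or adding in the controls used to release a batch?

Release rests on showing that the protein is active lipase, that it carries an azide, and that the azide is nowhere else.

The activity assay registers ester hydrolysis, which tobacco enzymes can also perform, and the protein assay counts anything eluted from the affinity resin, including endogenous biotinylated proteins. Both contributions would appear in the purified no-template control. Misfolded lipase would add mass without turnover, but measuring both quantity and activity allows orders to be filled on the usual basis of activity units. Chains terminated at the amber codon lack the C-terminal tag and are largely removed.

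Click labeling registers attached probe, which could also come from adsorption to a hydrophobic lipase or reaction of a strained alkyne with cysteine. The amber-free protein has essentially the same surface and would reveal either. Since that reaction differs only in its template, it would also reveal analogue inserted at sense codons, for example if the bacterial synthetase charged an organellar tRNA in the lysate. Mass analysis distinguishes these cases, because each replacement of tyrosine by the analogue adds 25 Da and peptide mapping locates it.

A positive click signal could still conceal a fraction with no azide. Readthrough with a natural amino acid is exposed by the no-analogue control and measured in the batch itself through the peptide spanning the site. Shielding limits photolysis but does not prevent reduction to aminophenylalanine in the lysate. That product, however, is 26 Da lighter and unreactive. It lies only 1 Da from the tyrosine product, a difference that peptide mapping resolves even if intact mass does not. Azide decomposition within the spectrometer could mimic a damaged batch, but would leave click labeling unaffected. Finally, once these measurements show that nearly all chains carry the azide, there is little room for activity and labeling to belong to separate populations.

Each plausible route to a false release is therefore covered by an existing measurement. The risk of passing an unsuitable batch is low, and the facility should proceed with the controls as planned.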